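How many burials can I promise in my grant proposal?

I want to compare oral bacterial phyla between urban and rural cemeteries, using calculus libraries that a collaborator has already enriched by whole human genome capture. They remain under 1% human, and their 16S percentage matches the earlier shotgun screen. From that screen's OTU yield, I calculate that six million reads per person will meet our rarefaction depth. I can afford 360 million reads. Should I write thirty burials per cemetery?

Provisionally, write fifteen per cemetery. Capture can cut the share of 16S hits that receive OTUs by about half, despite low human content and an unchanged 16S percentage. You therefore need roughly 6 ÷ 0.5 = 12 million reads each, which covers thirty people altogether. With sixty, many could miss your rarefaction threshold. The phylum comparison remains reasonable, because the assigned reads tend to preserve broad composition. Evidence for the factor is slim, so run your existing captured and shotgun reads through identical OTU picking, and substitute your measured ratio of assignment rates.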